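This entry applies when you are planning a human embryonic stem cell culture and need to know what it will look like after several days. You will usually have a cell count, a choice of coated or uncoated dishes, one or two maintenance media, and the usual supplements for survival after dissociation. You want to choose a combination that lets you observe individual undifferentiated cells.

These cells cohere through myosin II-dependent junctions that ROCK inhibition weakens, but their arrangement also depends on surface and medium.

1. Pair untreated polystyrene with fibroblast-conditioned medium and 10 µM Y-27632, which permits attachment and mostly separate, self-renewing growth. Substituting Matrigel retains colonies, and substituting mTeSR prevents attachment.
2. Seed about 10,000 cells/cm², because crowding encourages clusters.
3. Maintain the inhibitor continuously, since an overnight dose may not suffice.
4. Examine the surface on days 2–3 and verify Oct3/4 and Nanog, because support comes from a single laboratory.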